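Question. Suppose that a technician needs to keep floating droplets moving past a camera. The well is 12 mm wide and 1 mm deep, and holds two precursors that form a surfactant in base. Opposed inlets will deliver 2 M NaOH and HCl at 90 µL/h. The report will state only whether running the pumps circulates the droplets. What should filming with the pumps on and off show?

Model answer. The comparison sets a whole treatment against nothing. Such designs can mislead because the bulk of what is added has effects of its own, which are then assigned to one ingredient. In this kind of well, molar feeds can generate paired vortices without forming surfactant, possibly through buoyancy. Calling the circulation Marangoni flow on this evidence would be unjustified.

That error, however, requires a claim about which ingredient is responsible. The technician asks only whether pumping moves droplets, and motion caused directly by the feeds counts as fully as motion caused by surfactant.

The on-and-off comparison is therefore sufficient. Expect droplets to circulate in paired vortices during feeding, with little motion beforehand. Film both conditions, compare droplet speeds, and report that running the pumps produces circulation.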